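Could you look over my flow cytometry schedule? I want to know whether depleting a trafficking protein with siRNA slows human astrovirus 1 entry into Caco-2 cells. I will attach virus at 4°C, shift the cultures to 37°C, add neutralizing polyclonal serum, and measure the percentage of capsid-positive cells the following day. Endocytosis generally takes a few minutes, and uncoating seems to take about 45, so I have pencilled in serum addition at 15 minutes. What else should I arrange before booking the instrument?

Book a pilot session first, and expect your interval to end up nearer two hours. Your cytometer will score infections that the serum failed to prevent. That resistance can develop much more slowly than uncoating, despite the physical order of events. At 15 minutes, both samples could sit near background.

Use control-siRNA cells with warming periods of 0, 15, 30, 60, 120, 180 and 240 minutes, going longer if there is no plateau. Give every sample an identical serum treatment, including dilution, duration and temperature, and pair it with a serum-free culture. Keep infection low enough that positive cells scale with dose.

Subtract the uninfected background, then divide percent positive with serum by percent positive without. The unwarmed sample should give almost zero. If it does not, check serum potency and your cold handling. Read off the time at which the ratio reaches one half.

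Run the knockdown at that time with its own serum-free partner. A reduced ratio suggests slower entry, which you should confirm without antibody. My two-hour estimate has limited backing and comes from focus counting, so let your pilot overrule it.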